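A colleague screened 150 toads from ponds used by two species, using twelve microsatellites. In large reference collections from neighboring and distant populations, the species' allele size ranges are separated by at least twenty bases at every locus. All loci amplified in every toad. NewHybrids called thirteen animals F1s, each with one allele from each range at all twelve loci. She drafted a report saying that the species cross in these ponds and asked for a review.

Microsatellites mutate repeatedly, so separate species can carry alleles of the same length without having exchanged genes. When a panel has only about ten loci and the species share alleles, some pure individuals look admixed by chance, sometimes enough to suggest a hybrid zone that does not exist. Such calls need testing against simulated error, other analyses and ideally SNPs.

Here, however, the size ranges are separate at every locus, in large reference collections from both near and far. The markers are demonstrably diagnostic. A pure toad would need an allele unknown in its species at all twelve loci to mimic these genotypes. Chance sharing is not a credible explanation, and her ordinary reading is right.

She can finish the report in the usual way.

1. Confirm that the routine genotyping controls passed, including clean blanks and correct sizing.
2. Tabulate the reference size ranges, so that readers can see how each allele was assigned to a species.
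3. For each toad, calculate the hybrid index as the number of alleles from one species divided by 24. Also calculate the fraction of loci carrying one allele from each species.
4. Present those values beside the NewHybrids assignments. An F1 has an index of 0.5 and mixed pairs at every locus, as these thirteen do. An F2 or first backcross is expected to have mixed pairs at only about half its loci.
5. Report the F1 frequency as 13 of 150, or about 9%, with a binomial confidence interval and a description of how the toads were collected.

The conclusion that the species cross can stand without further genotyping. F1s alone do not show that hybrids are fertile or that genes pass onward into either species, but her draft claims neither. The report should go ahead.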